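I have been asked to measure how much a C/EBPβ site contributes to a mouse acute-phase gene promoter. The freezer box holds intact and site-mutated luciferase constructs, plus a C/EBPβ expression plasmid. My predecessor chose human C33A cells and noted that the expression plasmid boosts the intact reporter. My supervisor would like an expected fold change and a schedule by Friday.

It is tempting to write down twofold and order plates. But removing a site only matters if the cell was using it. In C33A, activating C/EBPβ sites in HPV reporters can be mutated with almost no consequence, despite mattering severalfold in HeLa. Low BRM and BRG1 might be responsible, and my promoter could need those same coactivators. The evidence is narrow and other labs' findings are mixed, so I must test this and cannot borrow the viral effect sizes.

The boost from the expression plasmid does not reassure me, since excess factor could act indirectly.

I will first blot C33A and a liver-derived candidate line for BRM, BRG1 and the balance of activating LAP to inhibitory LIP. Next I will titrate both reporters in both lines against a constant normalizer, including a known activating C/EBPβ-site mutant and its parent. If my mutant loses binding in vitro and loses activity only in the liver line, I will work there.

Friday's schedule will therefore start with host validation, and the fold change will come from that pilot.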